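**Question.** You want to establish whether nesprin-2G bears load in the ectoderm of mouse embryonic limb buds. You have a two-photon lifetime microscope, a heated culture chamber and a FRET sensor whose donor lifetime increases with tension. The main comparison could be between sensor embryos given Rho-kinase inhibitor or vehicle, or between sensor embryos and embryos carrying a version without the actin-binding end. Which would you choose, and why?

**Model answer.** The second design creates its blank by leaving out part of a construct. Omitting a part can change the background too, and a blank that reads high cancels a real signal. In bacteria, a reporter with no inserted DNA can read above an insert's true background, for reasons still unsettled, so that a weak promoter is declared inactive.

The shortened nesprin is the equivalent of that empty reporter. If losing its end lengthens its lifetime, a loaded protein will be declared unloaded. Although such controls normally read shorter than their sensors, this one reads longer in mouse limb buds, on one laboratory's evidence.

I would choose the inhibitor comparison, which keeps the molecule intact. A shorter lifetime than with vehicle, replicated across embryos, would support load. I would also stretch the tissue by micro-aspiration and examine variance, as well as the mean, since in limb bud mesoderm aspiration only broadens this sensor's distribution.

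As supporting checks, I would compare both constructs' means with a donor-only reference, which should be longest, and see whether the truncated protein reaches the envelope and reads evenly across regions. For every nucleus, I would fix the fast, probably autofluorescent lifetime at its whole-field value and report the signal lifetime alone.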